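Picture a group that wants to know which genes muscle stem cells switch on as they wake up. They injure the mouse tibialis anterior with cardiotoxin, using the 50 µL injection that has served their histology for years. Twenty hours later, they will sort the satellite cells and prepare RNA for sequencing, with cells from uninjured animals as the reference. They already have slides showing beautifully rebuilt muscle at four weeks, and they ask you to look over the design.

Tell them to inject 10 µL, at the same concentration. With cardiotoxin, as with barium chloride, a larger volume kills more satellite cells and makes the remainder divide later. They would be sequencing a small, lagging remnant and calling it normal activation. Those beautiful slides offer no reassurance, because the difference fades as muscle regenerates. Even the small injection loses many cells, and nobody should call it a proven optimum. So have them first count cells per muscle at twenty hours, divide by the uninjured count, and confirm that fraction on Pax7-stained sections.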